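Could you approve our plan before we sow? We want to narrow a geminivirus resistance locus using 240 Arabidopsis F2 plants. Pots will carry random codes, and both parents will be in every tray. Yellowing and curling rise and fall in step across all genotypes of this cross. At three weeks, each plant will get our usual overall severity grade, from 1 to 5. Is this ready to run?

Most people would ask whether knowing the genotypes could sway your scorer, but the coded pots prevent that.

I paused instead at letting one grade speak for two symptoms. A merged measure understates an effect when one ingredient responds and another stays put. This can happen when a single resistance gene is moved into a susceptible plant: the leaves stay green and the virus falls, yet persistent curling keeps the grade high.

For that to happen, though, the symptoms must part company, and in your cross they don't. A plant with less yellowing also has less curling, so the overall grade represents both fairly.

Go ahead as written. Grade each plant once at three weeks, use the parents as references for each tray, and test your markers against that grade.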